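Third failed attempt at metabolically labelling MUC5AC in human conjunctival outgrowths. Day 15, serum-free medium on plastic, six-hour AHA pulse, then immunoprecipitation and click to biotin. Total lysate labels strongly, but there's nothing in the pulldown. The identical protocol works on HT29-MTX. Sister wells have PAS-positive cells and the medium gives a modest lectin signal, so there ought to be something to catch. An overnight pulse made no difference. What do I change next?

Label much earlier, because your outgrowths have probably stopped making MUC5AC. On plastic in serum-free medium, its mRNA can fall steeply in the first week and be undetectable by two weeks. AHA marks only new protein, whereas PAS and lectin signals may come from leftover stores or other glycoproteins. Even MUC5AC staining doesn't prove synthesis.

1. Confirm with MUC5AC qPCR on sister wells against freshly isolated epithelium, ideally from the same donor. Trust a negative only if the reference genes and fresh sample amplify. Stain for MUC5AC and do PAS with diastase to exclude glycogen.
2. If transcript is low or absent, pulse fresh tissue pieces or the earliest outgrowths. For longer cultures, try forniceal explants on collagen-coated inserts in RPMI with 10% serum, though this may not preserve production. Screen by qPCR at days 4, 7 and 14, and pool positive cultures for labelling.
3. If transcript holds up, blot the input, unbound fraction and eluate beside an HT29-MTX dilution series. Judge the smear around 500 kDa and above, since smaller bands can outlast it.
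4. If it is missing from the lysate, check the clearing pellet and concentrated medium. Insoluble mucin needs guanidine extraction and dialysis before capture. If it stays unbound, try another antibody, as glycosylation can mask epitopes.
5. If it is captured but unlabelled despite good transcript, discharge stores with a secretagogue, then label during recovery in methionine-free medium.

Use MUC5AC ELISA with qPCR if you can do without a direct synthesis rate.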